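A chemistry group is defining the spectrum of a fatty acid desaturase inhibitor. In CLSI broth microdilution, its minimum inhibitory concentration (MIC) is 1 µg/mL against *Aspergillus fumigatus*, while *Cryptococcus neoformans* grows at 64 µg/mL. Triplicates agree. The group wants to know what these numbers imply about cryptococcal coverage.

Ordinarily one would infer inactivity, but that assumes the MIC is independent of atmosphere. Standard plates experience 0.04% CO2, whereas tissue contains about 5%. CO2 remodels cryptococcal membranes, so sensitivity to lipid synthesis inhibitors may change too. Replicates in air all share that blind spot.

It follows that CO2 must be varied alone. Incubate identical buffered plates in air and in 5% CO2 at 35°C for 72 hours, requiring good drug-free growth in each. Calculate shift = MIC(air)/MIC(CO2), trusting reproducible values of four or more. Retain *Cryptococcus* if its CO2 MIC approaches the *Aspergillus* value.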